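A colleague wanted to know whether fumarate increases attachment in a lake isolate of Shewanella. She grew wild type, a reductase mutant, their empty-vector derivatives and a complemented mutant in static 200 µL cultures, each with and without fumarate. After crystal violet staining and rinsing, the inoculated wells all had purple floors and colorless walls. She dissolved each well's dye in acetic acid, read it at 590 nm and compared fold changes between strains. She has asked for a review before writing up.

Most people would start by dissolving all the dye in each well and comparing totals, and for these plates that is the right choice.

Totals can mislead when a heavy ring forms where the medium meets the air. Anaerobic respiration may promote attachment mainly on the oxygen-poor floor, and a ring, which even an empty vector can enlarge, then dilutes the response. Her walls were colorless across strains and treatments. With no ring contributing, the total already measures the floor, and extracting two fractions would only add handling error.

She should keep her procedure for the remaining replicates:

1. Grow all five strains with and without fumarate from independent starter cultures, including uninoculated wells of each medium.
2. Stain, rinse and dry every well in the same way, glancing at the walls to confirm that they are still clear.
3. Add 250 µL of 30% acetic acid to each well and leave the plate covered for 15 minutes.
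4. Transfer 100 µL to a fresh plate and read it at 590 nm, diluting any sample beyond the reader's linear range.
5. Subtract the matching blank, multiply by any dilution factor and average the technical replicates.
6. Divide the fumarate value by the untreated value for each strain and biological replicate. Compare these responses between strains and report their uncertainty. If untreated values lie close to the blank, report differences, because ratios will be unstable.

Her plasmid-free pair tests whether the response needs the reductase. The empty-vector strains reveal any shift caused by the plasmid or its selection, and the mutant carrying empty vector is the proper comparator for the complemented strain. The analysis can go ahead as she planned.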